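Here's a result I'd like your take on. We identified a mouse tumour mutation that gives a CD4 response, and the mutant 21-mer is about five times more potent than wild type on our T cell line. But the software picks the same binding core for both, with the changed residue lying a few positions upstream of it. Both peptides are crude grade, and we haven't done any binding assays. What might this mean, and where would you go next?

The difference could well be real, since residues outside the core can affect CD4 recognition, but I wouldn't trust fivefold from crude peptides yet. I'd consider these explanations in order:

1. The preparations differ. Crude peptides vary in full-length content and inhibitory impurities, and only a remake will settle that.
2. The mutation acts as a flanking residue. It could contact the TCR or stabilise the complex without changing the core. The two positions just before the core are the usual contacts, but side chains three or four upstream can also affect potency in some epitopes.
3. The predicted register is wrong. Mouse class II predictions are imperfect, and a 21-mer can bind in several registers, so your mutation may be an anchor or TCR contact in the real core.
4. The mutation changes processing, altering how well the epitope survives trimming.

First, order both peptides at 95% purity or better, with mass confirmation and measured peptide content. Titrate them together in threefold steps from about 30 µM to 1 nM, and compare EC50s across three experiments. If the gap disappears, it was the material.

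If it holds, I'd do the following:

1. Map the epitope with truncations from both ends, then alanine scan the shortest fully active peptide, keeping the mutant position. This tests the predicted core. Keep four native residues before the core unless a shorter version preserves both EC50 and maximal response, since losing flank can itself cost potency.
2. Compare mutant and wild type in a competition binding assay on the restricting molecule, identified with blocking antibodies if necessary. Stronger mutant binding suggests an MHC effect, while equal binding and stability point towards TCR contact.
3. Compare long and short pairs on live and lightly fixed presenting cells. An advantage confined to long peptides on live cells suggests processing.

If binding assays aren't available, mapping and fixed cells will still take you a long way. Your line may contain several specificities, so clone it if the mapping is muddy, and freeze early vials now.

Because wild type also stimulates, test dendritic cells fed mutant versus wild-type tumour lysate before calling the response tumour-specific.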